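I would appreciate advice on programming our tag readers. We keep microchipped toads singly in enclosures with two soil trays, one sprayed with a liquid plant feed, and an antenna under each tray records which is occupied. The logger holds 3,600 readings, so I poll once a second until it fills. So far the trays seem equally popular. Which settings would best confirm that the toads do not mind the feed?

Poll once a minute and run for at least 24 hours, which takes only 1,440 readings per day. Your logger currently fills in an hour, possibly before the toads have picked resting places. Equal use that early is inconclusive, however tight its confidence interval, because strong avoidance can still follow. You lose very little by reading less often.

For each toad, calculate 100 × sprayed-tray readings / readings on either tray, and test those values against 50%. No minimum duration is established, so extend the run if the cumulative percentage keeps changing.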